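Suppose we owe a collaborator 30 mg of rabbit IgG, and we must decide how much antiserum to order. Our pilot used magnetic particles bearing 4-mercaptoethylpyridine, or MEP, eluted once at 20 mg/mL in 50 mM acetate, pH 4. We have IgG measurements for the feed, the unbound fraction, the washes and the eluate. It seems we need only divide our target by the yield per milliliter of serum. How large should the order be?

That division could make you buy several times too much. In a suspension this dense, weak acetate may free less than a fifth of the captured antibody, and going below pH 4 may do nothing for you. Settle the acetate strength and particle concentration before you order.

Begin by binding and washing in 50 mM Tris-HCl, pH 8, with no added salt. Skip water rinses, which may strip antibody.

Now comes the change that matters most. Resuspend at 20 mg/mL in 0.5 M total acetate, made from about 0.08 M sodium acetate and 0.42 M acetic acid and adjusted to pH 4. Mix for ten minutes. You can hope to release roughly three quarters. Better buffering and the added salt may both contribute.

The evidence is narrow and laboratories disagree, so test aliquots from 0.05 to 1 M at your real loading and particle concentration. Pick the lowest strength that meets your target, because purity falls as strength rises. At 1 M, elution may add no purification, and the product may precipitate after freezing and thawing.

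Resist shrinking the volume when you scale up. The fraction released is approximately f = 1/(1 + Kc), with c in mg/mL. For 0.5 M acetate, start with K near 0.017 mL/mg, then fit your own for each buffer. At 60 mg/mL, you would leave half behind. If you can tolerate dilution, elute twice at 20 mg/mL to collect about nine tenths.

Calculate release as eluted IgG divided by feed IgG less the unbound and wash amounts. Use an antibody-specific assay and look for albumin by SDS-PAGE, since total protein flatters strong buffers.

Finally, divide 30 mg by the product of release and IgG bound per milliliter of serum. If those were 0.9 and 5 mg, you would need about 6.7 mL, plus a margin for handling.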